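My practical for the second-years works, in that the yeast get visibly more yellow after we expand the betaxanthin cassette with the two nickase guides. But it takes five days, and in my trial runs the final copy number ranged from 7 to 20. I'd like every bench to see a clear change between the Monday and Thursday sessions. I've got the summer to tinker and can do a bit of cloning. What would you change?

I'd first change the starting strain to one with about four or five copies. Longer arrays generally expand more readily, so this should shorten the wait and reduce the variation caused by early lucky events. You may already have one in your trial cultures. Choose the highest-copy clone that still looks pale, confirm it by qPCR and freeze a single batch of aliquots for the class.

Then make all 72 hours count. Expansion needs cell division, so hand out actively growing cultures on Monday and have someone dilute them about 1:50 into fresh inducing medium on Tuesday and Wednesday. Leave the last culture to grow dense and develop color. If you induce with galactose, pregrow in raffinose to avoid the lag after glucose. If nobody can do midweek transfers, start very dilute, around OD 0.001, and adjust that in a rehearsal.

I'd spend the cloning time on guides, aiming for one strong nick and one moderate one. That can expand an array two or more times as fast as two strong nicks, which might be enough to meet your Thursday deadline. Test your current guides and two or three new ones per flank singly in your strain, covering both strands, since software scores predict expansion poorly. Pair the strongest with an opposite-flank guide giving roughly a third to half as many new copies per generation, and try a weak partner too. The best balance varies, so compare these with your current pair at 72 hours and keep whichever gains most.

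If growth on galactose is the bottleneck, an estradiol-inducible nickase would let you use glucose. Should the starter already look too yellow, a weaker promoter on the limiting pigment gene can improve the contrast.

For the readout, have each bench spin down equal amounts of induced and uninduced cells and compare the pellets on white card. Whole cultures average out much of the variation between clones. Betaxanthins also fluoresce green under blue light, which can reveal differences that daylight misses. Use a pale defined medium, because YPD masks the yellow, and look at the supernatant too, as some pigment leaks out.

Rehearse with about a dozen cultures on the real timetable and judge by the weakest, since a spread of 7 to 20 is fine if 7 looks clearly different. If three days remains marginal, start induction yourself on the Friday and let students finish it alongside an uninduced control.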